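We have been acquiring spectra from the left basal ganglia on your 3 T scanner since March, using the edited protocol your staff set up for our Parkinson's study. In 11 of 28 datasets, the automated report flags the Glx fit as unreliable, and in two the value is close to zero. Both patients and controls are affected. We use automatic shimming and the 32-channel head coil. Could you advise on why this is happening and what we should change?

The most likely cause is broad lines and low signal. The basal ganglia are rich in iron, difficult to shim and far from the coil elements, and Glx in an edited spectrum is a small co-edited signal that is easily lost in the fit. The near-zero values are almost certainly measurement failures, so please treat them as missing for now.

The quickest check is to compare the 11 flagged datasets with the other 17 for linewidth, signal-to-noise ratio, frequency drift and scan date. If their water linewidths are broader, particularly above about 12 Hz, we should use a field-map or FASTMAP-type shim with second-order terms and repeat it when necessary. Shimming cannot remove iron broadening, so centring on the putamen with less pallidum may also help, if your question allows.

If linewidths are similar, look for drift or movement, which alter editing efficiency and leave subtraction artefacts. Realigning the individual transients and discarding corrupted ones may rescue those scans. In future, run spectroscopy before diffusion or functional imaging, pad the head firmly, and use frequency correction if available.

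If the spectra look clean, with a visible Glx doublet near 3.75 ppm, suspect the automated fit, which residual water or a poor baseline can upset. Refitting in Osprey or LCModel should show this. If the protocol is MEGA-PRESS, it is also worth fitting the edit-off spectra. If it is HERMES, check whether the report takes Glx from the sum spectrum, which tends to be more variable than the GABA difference spectrum and can depend on linewidth. This varies between setups, so fit both and compare their coefficients of variation and correlations with linewidth, blind to group, then use one method for all 28. Avoid excluding on percentage fit error alone, since that preferentially removes low values.

If Glx is a main outcome, I would add a short-echo PRESS or semi-LASER scan of the same voxel, with an echo time of 30 to 35 ms, 128 averages and a water reference. It takes about five minutes, though its values cannot be pooled with the edited ones, even after rescaling, because they may rank people differently. Please send us the raw files for the two near-zero cases and two good ones, so we can check them before your next session.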